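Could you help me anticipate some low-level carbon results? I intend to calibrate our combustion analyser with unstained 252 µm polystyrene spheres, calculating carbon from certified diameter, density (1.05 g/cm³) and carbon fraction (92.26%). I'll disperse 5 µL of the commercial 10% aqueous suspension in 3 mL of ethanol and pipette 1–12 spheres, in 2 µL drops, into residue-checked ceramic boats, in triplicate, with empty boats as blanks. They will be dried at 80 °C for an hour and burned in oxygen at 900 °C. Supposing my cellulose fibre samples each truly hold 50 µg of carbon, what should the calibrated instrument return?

Each sphere has a volume of about 8.38 × 10⁻⁶ cm³, so it weighs 8.80 µg and contains 8.12 µg of carbon. Your standards span about 8 to 97 µg, with 50 µg comfortably in the middle.

Surfactant from the suspension could add carbon that empty boats would miss. However, even a generous 1% in the original 5 µL is only 50 µg, and after dilution into 3 mL each drop carries about 0.03 µg. That is under half a percent of one sphere. Additives within the beads would have to make up roughly a tenth of their mass, and be much poorer in carbon, to shift the result by several percent. That is implausible for plain size standards.

Retained ethanol is also unlikely to matter. It barely swells polystyrene, and an hour at 80 °C will remove a 2 µL drop while leaving the polymer intact. Polystyrene does break down into volatile fragments on heating, but microgram amounts in oxygen at 900 °C should convert essentially completely in a working analyser, as should cellulose. The detector then sees the same carbon dioxide from both.

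You should get about 50 µg of carbon, equivalent to just over six spheres, probably within a few percent. The certified diameter sets much of that uncertainty, since a 1% error in diameter becomes 3% in carbon. On the practical side, your 5 µL contains only about 57 spheres, so you will need to pick them up deliberately, confirm the count in each boat, and prepare several dispersions if you want every level in triplicate.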